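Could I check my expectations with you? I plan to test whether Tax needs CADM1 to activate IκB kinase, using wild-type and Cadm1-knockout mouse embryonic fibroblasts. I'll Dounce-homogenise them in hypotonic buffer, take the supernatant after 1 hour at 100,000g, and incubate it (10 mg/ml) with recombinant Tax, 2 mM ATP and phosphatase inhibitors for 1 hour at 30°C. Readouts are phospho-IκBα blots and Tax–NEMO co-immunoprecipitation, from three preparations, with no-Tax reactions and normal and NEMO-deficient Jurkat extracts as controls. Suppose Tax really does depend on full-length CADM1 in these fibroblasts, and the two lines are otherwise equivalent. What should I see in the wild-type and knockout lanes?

The comparison can reveal a requirement for CADM1 only if the wild-type reaction contains it. Full-length CADM1 is an integral membrane protein, and Dounce homogenisation without detergent leaves it in membrane fragments and vesicles. An hour at 100,000g pellets these, while soluble IKK, NEMO and IκBα remain in the supernatant. The spin therefore removes the very protein that distinguishes the two lines.

Could enough survive to matter? Traces of small vesicles may remain, but they are unlikely to support a robust response, and soluble cleavage fragments would not supply a function requiring the full-length protein. CADM1 might also leave a lasting modification on the cytosolic machinery, but that is an extra assumption, particularly as Tax is added only after fractionation.

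The Jurkat controls would not expose this problem. Activation in normal but not NEMO-deficient extract would establish that Tax is active and needs NEMO, without showing that CADM1 participates.

The wild-type and knockout lanes should therefore look alike. If the CADM1 requirement holds in vitro, both will show phospho-IκBα near their no-Tax baselines. If concentrated recombinant Tax bypasses it, both will activate similarly. Tax–NEMO co-precipitation should also match, and may persist through direct binding. Neither outcome would refute dependence in cells. Blotting homogenate, pellet and supernatant for CADM1 would confirm its loss. A useful test is to express Tax in intact wild-type, knockout and CADM1-rescued fibroblasts, or to add washed membranes from each genotype back to the same cytosol.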